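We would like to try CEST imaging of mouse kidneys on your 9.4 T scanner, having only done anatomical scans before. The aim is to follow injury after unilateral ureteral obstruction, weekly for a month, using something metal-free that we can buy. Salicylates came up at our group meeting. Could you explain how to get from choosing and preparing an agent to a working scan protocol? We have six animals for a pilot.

I would start with iopamidol, a metal-free CT agent that reports renal delivery and pH. Salicylate has a better separated peak, but its anti-inflammatory and renal effects could alter your injury.

Use the clinical 370 mg iodine/mL solution, warmed, at about 1.5 g iodine/kg (100 µL per 25 g mouse). First scan 30 mM phantoms at pH 5.5 to 7.4 and 37 °C, calibrating pH against the ratio of the 4.2 and 5.5 ppm signals.

Try single-shot RARE with 3 µT saturation for 3 seconds, a 6 second TR and one 1.5 mm slice through both kidneys. Collect about 40 offsets across ±7 ppm, denser around the peaks, plus an unsaturated reference and a WASSR B0 map. Keep the mouse warm, acquire two baselines, inject through a tail catheter and scan for 30 minutes. Subtract the baseline after B0 correction.

Optimize on one mouse, then scan five before surgery and weekly, comparing both kidneys and finishing with histology. Add day 2 or 3 if approved, because a completely obstructed kidney may soon take up too little agent for pH mapping.

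If uptake alone is enough and background signal proves troublesome, use 60 µL of sterile-filtered 0.25 M sodium salicylate at neutral pH. Saturate around 9.6 ppm at 7 µT and scan for an hour, expecting a few percent contrast that may take 30 to 40 minutes to peak. For more signal, try freshly dissolved lysine aspirin at the same molar dose. It is silent in phantoms but hydrolyzes to salicylate within minutes in vivo, and can enhance healthy kidneys more strongly. Check the gain and tolerability in your model, since it too could alter the injury.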